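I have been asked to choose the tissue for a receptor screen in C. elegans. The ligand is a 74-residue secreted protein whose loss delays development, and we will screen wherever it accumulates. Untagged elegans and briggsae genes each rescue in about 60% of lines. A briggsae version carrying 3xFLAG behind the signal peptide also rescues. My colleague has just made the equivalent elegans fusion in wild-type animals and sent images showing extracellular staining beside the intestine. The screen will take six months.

Six months of work would rest on those images, and I have no evidence that the protein in them is active. It is tempting to borrow that evidence from briggsae. But swapping genes only shows that the ligands do the same job. Their charge, processing and terminal packing could differ enough for 22 added residues to leave one working and the other useless. I know of no dependable failure rate, so I need a direct test.

The tidy staining doesn't settle it. An inactive ligand can be secreted into the proper space, and if it no longer binds its receptor, its accumulation might tell me little about the responding tissue.

Here is my order of work.

1. I'll look for important residues near the insertion. Finding any would lower my hopes further.
2. I'll put the existing elegans fusion into the mutant, along with a shorter-tagged version and a C-terminal version. Having different designs matters most, since every line of a dead construct will fail. The working briggsae strain gets maintained and frozen.
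3. I'll size the pilot using n = ln(0.05)/ln(1 − p). With p = 0.6, that rounds up to four lines each, giving at least a 95% chance of a rescuer if activity is unaffected.
4. I'll time development beside wild type, the mutant and the untagged complement, and check size and secretion. If several lines export intact ligand and remain delayed, I'll drop that design.
5. I'll expand and image a rescuing elegans fusion. If there is none, I'll image the briggsae fusion and state that the tissue choice relies on a surrogate.
6. I'll check the untagged native ligand by fractionation and western blot, with compartment markers and a control for cell breakage. The antibody need only recognize denatured protein. This tests the compartment, though it won't identify the tissue.

I'll nominate a tissue once I have images of an active fusion that are consistent with the native protein's fractionation.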